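When part of a model is imposed wrongly, the estimated parts shift to cover for it. In brain imaging, a regression may explain prefrontal activity by an option's value while giving confidence no role. Because confidence accompanies both value and that activity, the value coefficient absorbs its contribution and looks too strong.

Models of reaching practice often stipulate unchanging noise. Noise in planning probably rises during rapid learning, and the fit blames the surplus on execution. Average learning curves still match, so here too a convincing result can conceal misallocated variation.

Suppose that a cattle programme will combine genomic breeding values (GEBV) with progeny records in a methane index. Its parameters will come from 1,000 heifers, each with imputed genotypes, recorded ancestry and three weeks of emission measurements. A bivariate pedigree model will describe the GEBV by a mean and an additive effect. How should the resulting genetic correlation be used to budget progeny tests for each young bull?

The budget rests on a model with two unexamined zeros, whose errors would pass into its estimates. The GEBV's absent residual variance resembles the stipulated movement noise: imputation errors would be classed as genetic, lowering the correlation and prompting needless tests. The absent residual covariance resembles confidence: a positive association arising from pedigree errors would be credited to genetics, and too few progeny would be tested. These directions come from theory, which cannot say which will dominate.

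Before budgeting, estimate both terms, because a GEBV that is fully heritable on paper can have an estimated heritability of 0.4. Fit each trait alone for starting values, keeping the GEBV residual at 5% or more of its variance initially. Then fit both residual variances and their covariance together. Calculate progeny numbers from this model's correlation and GEBV heritability, repeating the calculation across the correlation's confidence interval.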